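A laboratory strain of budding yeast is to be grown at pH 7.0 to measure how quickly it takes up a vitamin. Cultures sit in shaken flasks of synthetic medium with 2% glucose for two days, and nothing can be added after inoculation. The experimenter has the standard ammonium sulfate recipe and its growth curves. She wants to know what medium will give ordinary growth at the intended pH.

Start from the approximate relation that pH fall equals net acid released divided by buffer capacity. Cells release roughly one proton per ammonium ion assimilated, which exhausts a weakly buffered medium.

Enlarging the denominator is costly, because at pH 7 even about 35 mM citrate-phosphate produces a long lag. We must therefore shrink the numerator. Growth on urea moves pH the other way, but urea alone overshoots and can markedly slow Saccharomyces cerevisiae. A mixture keeps ammonium available for fast growth while removing much of the net acid.

The working proportions are empirical: use 2.5 g/L ammonium sulfate and 2.5 g/L urea. Combine these with 20 g/L glucose, supplements and 1.7 g/L yeast nitrogen base free of amino acids and ammonium sulfate. The small remainder needs only 16.5 mM Na₂HPO₄ plus 1.8 mM citric acid. Adjust to 7.0 with either component and sterilize by filtration, because urea is heat-sensitive.

Cancellation is incomplete, so allow for a fall of 0.3–0.5 units. Since few strains have been examined, verify growth against unbuffered medium and track supernatant pH.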